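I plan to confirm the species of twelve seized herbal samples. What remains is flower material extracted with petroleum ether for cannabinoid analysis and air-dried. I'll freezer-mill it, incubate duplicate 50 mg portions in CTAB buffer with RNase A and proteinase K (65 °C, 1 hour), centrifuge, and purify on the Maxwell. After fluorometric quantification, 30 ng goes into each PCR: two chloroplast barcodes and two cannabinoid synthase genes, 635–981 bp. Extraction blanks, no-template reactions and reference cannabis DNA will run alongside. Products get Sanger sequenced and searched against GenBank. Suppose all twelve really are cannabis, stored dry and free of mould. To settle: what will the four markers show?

The markers should identify all twelve as Cannabis sativa. Both chloroplast barcodes should give clean reads matching cannabis at or near 100%, and the synthase products should match cannabis cannabinoid synthase sequences. Duplicates should agree, the reference DNA should amplify, and the blanks should stay empty.

Could the earlier petroleum ether extraction have left too little intact DNA for targets approaching 1 kb? It would have to dissolve the DNA, break it or leave an inhibitor behind. DNA is highly charged and insoluble in hydrocarbons, which do not hydrolyse it, and the solvent evaporates on air-drying. The extraction mainly removes resin and lipids, which if anything helps the purification. Dry, mould-free flower should yield roughly hundreds of nanograms to micrograms per 50 mg, comfortably above the 120 ng needed for four reactions, with plenty of fragments long enough to amplify.

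The chloroplast markers are present in many copies per cell, so they should be the most robust, and together they should separate cannabis from its close relative, hop. The synthase genes provide nuclear support. They belong to a family whose members vary with chemotype, so depending on the primers, a sample may give an inactive copy, some mixed bases or no product for one of them. That is ordinary variation within cannabis and leaves the species assignment intact. The extracted flower can be used as planned.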